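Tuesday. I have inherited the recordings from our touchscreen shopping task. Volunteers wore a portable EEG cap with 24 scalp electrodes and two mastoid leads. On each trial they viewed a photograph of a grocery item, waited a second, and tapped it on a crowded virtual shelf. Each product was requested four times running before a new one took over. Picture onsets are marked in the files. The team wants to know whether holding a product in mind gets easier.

Most people would start by measuring the late positive component at Pz and expecting a decline. But a different cap and response method leave the cues unchanged: they are object photographs. I should expect a frontocentral negative slow wave that fades with repetition. Pz might miss it, and I could mistake the rising voltage for mounting effort.

So I will settle its identity first. I need an averaged-mastoid reference, a 200 ms pre-cue baseline, and all four requests collapsed. Then I can view Fz, Cz and Pz separately and map 475–700 ms.

If that shows sustained frontocentral negativity, I will extract signed Cz means for each person and request, and test repetition by ANOVA with Greenhouse–Geisser correction. Requests two to four, averaged, minus request one will be positive if the wave diminishes.

The N2 at 200–250 ms and N400 at 350–450 ms get their own scores, since familiarity could spill into my window.

This account rests on little evidence. Before writing "easier", I want to see faster taps as well.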